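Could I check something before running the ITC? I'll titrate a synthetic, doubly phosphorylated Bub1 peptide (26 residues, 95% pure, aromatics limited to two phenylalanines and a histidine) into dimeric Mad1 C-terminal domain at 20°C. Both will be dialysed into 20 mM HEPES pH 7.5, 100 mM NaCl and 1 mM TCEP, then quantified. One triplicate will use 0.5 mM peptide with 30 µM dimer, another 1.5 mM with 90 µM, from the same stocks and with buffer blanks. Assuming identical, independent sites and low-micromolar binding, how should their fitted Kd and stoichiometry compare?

They should give the same Kd and stoichiometry within error, with about two peptides per dimer if each protomer provides a site. Kd doesn't depend on concentration under your model, and both runs have the same syringe-to-cell ratio, so they cover the same molar ratios.

Taking 3 µM as an illustrative Kd, 60 and 180 µM sites give c values of roughly 20 and 60, both good for fitting. The concentrated run will have about three times the heat and a sharper transition, so its stoichiometry should be somewhat better defined.

I do wonder about quantifying a peptide with no tryptophan or tyrosine, since A280 won't work. But both sets come from the same stock, so any error is shared. If you overestimated the peptide by 20%, both fits would give stoichiometry and Kd about 20% high, and they would still agree. Amino acid analysis or A205 will serve for the absolute values, and the comparison is sound as planned.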